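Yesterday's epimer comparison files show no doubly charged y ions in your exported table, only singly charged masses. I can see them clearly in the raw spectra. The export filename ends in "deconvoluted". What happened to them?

They have almost certainly been converted to their singly charged equivalents. Deconvolution reads each fragment's charge from its isotope spacing and reports it on a common mass scale, usually adding together the intensities of its different charge states. Your doubly charged y ions should therefore be in the table under different numbers, and the raw files are unaffected.

To confirm this, take a strong doubly charged ion, double its monoisotopic m/z and subtract 1.0073. An ion at m/z 800.400 should appear at 1599.793, or at 1598.785 if the export lists neutral masses. If the entry is about 1 Da off even allowing for that, the wrong isotope peak was probably chosen as monoisotopic. If it is missing altogether, check the signal-to-noise threshold, allowed charges and output mass range, since larger fragments can land above the upper limit after conversion.

For the epimer comparison, I would re-export with the charge states kept separate. A D residue can change the intensity of one charge state of a fragment much more than another, so summing them can dilute or cancel a real difference. In a long peptide, the doubly charged y ions may carry most of the site information. The summed values cannot be split again from the table, but you don't need to reacquire anything. Average the MS2 scans across each chromatographic peak, export the centroided m/z and intensity list with deconvolution off, and match y ions at 1+ and 2+, adding 3+ if the precursor charge allows. About 10 ppm is a sensible tolerance for Orbitrap data.

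Use the same precursor charge, collision energy, isotope handling and normalisation for every sample and reference, and judge differences against the replicate scatter. If the software won't export without deconvolution, convert the raw files to mzML with MSConvert or extract the fragments in Skyline.

Keep the deconvoluted table for checking sequence coverage, but recheck any result of "no difference" from yesterday against the new export.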